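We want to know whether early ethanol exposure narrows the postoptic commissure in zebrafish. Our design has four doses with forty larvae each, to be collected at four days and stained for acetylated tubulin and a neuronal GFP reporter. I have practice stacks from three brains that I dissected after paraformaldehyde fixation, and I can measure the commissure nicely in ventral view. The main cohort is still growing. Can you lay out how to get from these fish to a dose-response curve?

Ventral stacks like yours come from brains freed of the eyes, jaw and gills, so every point on your curve depends on an undamaged isolation. By hand, 160 brains would take around thirteen hours. Fixing in trichloroacetic acid (TCA) lets you release them in batches with collagenase. TCA precipitates proteins without cross-linking them, which probably eases digestion, so make this choice before the cohort goes into paraformaldehyde.

Recovery and quality relative to dissection are unquantified, and the best collagenase type and temperature are unsettled. Try 10, 15 and 20 minutes of digestion on spare larvae at room temperature. Count intact brains per starting larva, shorten the time if they fragment, and confirm that stained commissures are unbroken. Then process each dose separately.

1. Fix anesthetized larvae in 2% TCA in PBST (PBS containing 1% Triton X-100) overnight at 4°C.
2. Rinse several times in PBST.
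3. Rock in 1 mg/mL collagenase in PBS for 10–20 minutes, watching throughout.
4. When bodies begin to separate, or at 20 minutes, wash repeatedly in PBST.
5. Swirl gently in a Petri dish of PBST and pick out the brains, often with spinal cord attached.
6. Block for one hour in PBST with 5% normal goat serum and 2% bovine serum albumin. Skip methanol and proteinase K.
7. Apply anti-GFP and anti-acetylated tubulin at 1:1,000 overnight at 4°C. Wash, then apply secondaries at 1:500 overnight at 4°C.
8. Wash and mount in PBS in a well of layered electrical tape. Slide the coverslip to roll each brain ventral side up.

Measure width blind to dose and plot it against concentration, reporting brain losses for each group. Use fluorescent landmarks, since TCA blurs bright-field anatomy. It also preserves some antigens poorly, so check any added antibody against paraformaldehyde-fixed controls.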